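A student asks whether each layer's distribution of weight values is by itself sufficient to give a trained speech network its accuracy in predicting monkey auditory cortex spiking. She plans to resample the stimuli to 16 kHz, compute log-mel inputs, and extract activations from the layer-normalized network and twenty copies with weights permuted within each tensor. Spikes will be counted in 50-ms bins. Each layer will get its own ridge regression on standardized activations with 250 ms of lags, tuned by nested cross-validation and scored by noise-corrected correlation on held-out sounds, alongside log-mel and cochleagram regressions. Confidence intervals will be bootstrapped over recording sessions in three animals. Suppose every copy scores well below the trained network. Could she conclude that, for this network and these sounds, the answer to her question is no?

A regression score here measures how well a linear combination of a layer's activations tracks spiking on new sounds. Let us imagine that the weight distributions really were sufficient, and ask whether anything could still push all twenty copies well below the trained network.

The first candidate is scale. Shuffling could make activations shrink or grow through the layers, so that a shared ridge penalty treated the copies unfairly. But layer normalization restrains that drift, the activations are standardized, and each regression gets its own tuned penalty. Shuffled features might still be redundant or uninformative, partly because normalization gains and biases no longer match their channels. That would be a real consequence of losing the arrangement of the values, which is precisely what she is testing.

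Could the trained network have an unrelated advantage? Architecture, feature count, lags and inputs are identical, and held-out sounds with nested tuning guard against rewarding overfitting. Resampling removes frequencies above 8 kHz, which monkeys hear, and 50-ms bins discard fine timing, but every network faces the same limits. Noise correction uses the same neural reliability for each model, so it should not manufacture a consistent gap. Sessions from three animals limit generalization to other monkeys, though they can support this comparison within the recordings.

We should also check what the shuffle preserves. Permuting within each tensor keeps every layer's distribution exactly, so if that alone delivered the accuracy, typical copies should match the original. Their failure would not show that speech training is uniquely necessary, or that cortex computes as the network does. The advantage might even reflect simple spectral information, which her baselines help assess, but her claim needs none of those stronger readings.

Yes, she could draw that conclusion, and she should go ahead as planned. I am confident that, for this network and these sounds, a large and consistent deficit carries little risk of misleading her about whether the distributions alone suffice.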